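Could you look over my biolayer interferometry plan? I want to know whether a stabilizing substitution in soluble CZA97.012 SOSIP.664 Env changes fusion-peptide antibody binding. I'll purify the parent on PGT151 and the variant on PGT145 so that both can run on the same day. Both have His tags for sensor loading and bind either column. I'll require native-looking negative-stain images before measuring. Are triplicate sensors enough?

Your column changes along with your construct, and extra sensors can't separate the two. With this trimer, PGT145-purified material binds less fusion-peptide antibody than PGT151-purified material, although PGT145 recognizes the distant apex. Both can look fully native in negative stain. You could therefore blame the substitution for a loss produced by purification, whichever instrument reads the binding.

Purify both constructs with the same antibody, using a separate bed of the same resin for each if timing matters. Elute both with 3 M MgCl2 and give them identical size exclusion. Load replicate sensors to equal levels through the tag, then titrate your fusion-peptide antibody and compare response and dissociation. Keep the microscopy as a shape check.

Should you later need to switch resins, divide one harvest of each construct between them. Compare your antibodies plus PGT145 and PGT151 by replicated, equally loaded tag-capture ELISA, confirming differences with a fresh harvest and surface plasmon resonance. The variant need not shift as the parent does.

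For this experiment, put both constructs through PGT151.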